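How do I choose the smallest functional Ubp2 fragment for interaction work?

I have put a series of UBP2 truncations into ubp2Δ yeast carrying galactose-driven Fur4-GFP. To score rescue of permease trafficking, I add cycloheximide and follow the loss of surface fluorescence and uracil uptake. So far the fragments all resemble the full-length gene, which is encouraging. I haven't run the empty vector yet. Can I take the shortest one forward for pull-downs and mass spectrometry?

Hold off, because the empty vector will probably pass your test too. Cells lacking Ubp2 internalize Fur4 at about the normal rate and appear to retain it by sending it back to the surface. Cycloheximide can block this return, so an inactive fragment can look like a complete rescue. You could end up collecting binding partners for a protein that does not work.

Score rescue by clearance in uracil without the drug, and keep cycloheximide as a separate check on internalization.

1. Validate the block in vps37Δ carrying your reporter. Use about 90 minutes of galactose, 20 minutes of glucose, and about 60 minutes without carbon to empty the surface. Wild type won't work here, as it sends the permease to the vacuole.
2. Return those cells to glucose with or without 0.1 mg/ml cycloheximide. Photograph them and assay transport after 3, 10, 30 and 60 minutes, expressing uptake as a percentage of its pre-starvation value. Recovery should occur only without the inhibitor.
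3. Induce and glucose-chase your truncation strains, including full-length and empty-vector controls. Skip starvation so that Fur4 starts at the membrane. The repressed promoter will limit new synthesis.
4. Treat one portion of each with 40 µg/ml uracil and another with cycloheximide, and monitor clearance for up to two hours.
5. For the cycloheximide portions, compare slopes of log percent initial uptake against time. A flatter line flags impaired internalization.
6. Confirm that empty vector lags behind full length in uracil. Then pick the shortest fragment that matches full length under both treatments. One that lags only in uracil has probably left the excess recycling uncorrected.

That interpretation compares two different stimuli, so back it up by checking that failing fragments leave surface ubiquitination normal and do not heighten an ESCRT mutant's 5-fluorouracil sensitivity. Matching slopes cannot rule out a minor entry defect. Don't skip the validation, either, since the evidence for the block covers only Fur4 in one ESCRT mutant, at one dose, for an hour.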